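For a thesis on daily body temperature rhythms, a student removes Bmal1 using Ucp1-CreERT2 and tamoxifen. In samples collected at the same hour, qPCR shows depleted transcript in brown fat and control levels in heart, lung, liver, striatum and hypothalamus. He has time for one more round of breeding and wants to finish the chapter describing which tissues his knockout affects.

A qPCR value averages over the cells in the tube and says nothing about structures that were never collected.

Question 1. Which known site could his panel have missed?

It could have missed the choroid plexus. This driver can recombine in a small fraction of cells there even when both brain samples and the peripheral controls appear unaffected.

Question 2. Why should he breed more mice instead of simply testing ten more organs?

Ten more guesses can still miss a tiny structure. He should cross his driver to Rosa26-tdTomato, match age, dosing and temperature, and include Cre-negative and uninduced controls. A broad fluorescence survey, including sections of intact plexus, then tells him what to dissect and test for recombined Bmal1.

Question 3. What can he write today?

He can report reduction in brown fat with no detectable change in the five other tissues, naming the choroid plexus as an unexamined site of known reporter recombination. Support for that labeling is limited and qualitative, so Bmal1 loss or any effect on rhythms there would need direct testing.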